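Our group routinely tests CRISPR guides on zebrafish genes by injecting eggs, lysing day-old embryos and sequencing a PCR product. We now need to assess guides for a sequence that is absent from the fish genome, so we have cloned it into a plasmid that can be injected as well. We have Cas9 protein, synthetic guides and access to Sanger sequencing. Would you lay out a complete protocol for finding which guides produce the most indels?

The essential change is to take your DNA from isolated nuclei. Editing happens mainly there, while plasmid left in the cytoplasm apparently stays intact. Your usual lysate mixes the two and can hide real activity.

1. Inject 10 pg of plasmid into the cytoplasm at the one-cell stage. Follow with a separate yolk injection of about 3 fmol of Cas9 ribonucleoprotein (RNP), twice the amount for ranking genomic guides. This avoids cleavage in the needle.
2. Dechorionate 20 embryos at 24 hours. Keep samples ice-cold through step 5, with all spins at 4°C.
3. Wash three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Homogenize with a micropestle in 20 µL of the same buffer.
4. Centrifuge for 8 minutes at 10,000 × g, and save the cytoplasmic supernatant.
5. Take up the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and centrifuge for 8 minutes at 5,000 × g. Keep the pellet and repeat once.
6. Make the nuclei up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Incubate for 2–3 hours at 55°C with occasional mixing, then for 10 minutes at 95°C.
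7. Amplify about 600 bp with backbone-specific primers, using 3 µL in a 30 µL reaction. Analyze Sanger traces with TIDE, as ICE can miss rare indels.

For a control, clone an endogenous target that has a reliable guide, and measure both copies from the same nuclei. Plasmid editing should be somewhat lower. Editing of the genome alone suggests cytoplasmic carryover or too little RNP.

Compare guides at equal doses, reducing the dose if all saturate. The evidence is slim and does not cover other stages or species, so check enrichment against your saved supernatant.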